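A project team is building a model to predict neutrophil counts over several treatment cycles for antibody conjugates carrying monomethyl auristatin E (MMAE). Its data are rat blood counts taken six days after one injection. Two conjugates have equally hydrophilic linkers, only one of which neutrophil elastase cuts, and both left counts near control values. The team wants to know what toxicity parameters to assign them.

Marrow loss appears to combine prompt injury tracking hydrophobicity with cleavage injury that accumulates. Subtracting matched conjugates cancels the first term. The remainder may be undetectable after one injection, so these counts cannot justify equal parameters.

To estimate it, let it build. Match nontargeting antibody, exposure and loading (about four), then give rats vehicle or either conjugate at 10 mg/kg intravenously, weekly for four doses. Fit the neutrophil and reticulocyte differences on days 22 and 29, confirmed by terminal marrow histology. This decomposition is provisional, so check for divergence since day 8.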